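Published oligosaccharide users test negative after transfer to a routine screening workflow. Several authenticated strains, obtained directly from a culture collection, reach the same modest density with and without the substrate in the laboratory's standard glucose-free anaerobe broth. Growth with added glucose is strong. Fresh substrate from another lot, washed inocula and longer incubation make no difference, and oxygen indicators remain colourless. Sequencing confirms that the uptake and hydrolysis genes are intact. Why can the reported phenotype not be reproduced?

The likeliest cause is the basal broth, the main factor you haven't changed. A medium can hide oligosaccharide use, and intact uptake and hydrolysis genes point that way, though the mechanism is uncertain. Glucose-free media often still contain starch or carbohydrate from extracts, which would explain the modest growth and may keep the oligosaccharide pathway from being induced. Alternatively, the broth may lack something needed on that substrate. Strong growth on glucose excludes neither, because oligosaccharides need additional enzymes or transporters.

Run one strain in your broth, the exact published medium and yeast-Casitone medium (YCFA without its fatty acids) side by side for 48 hours, each with substrate, glucose, no sugar and uninoculated controls. Follow the published preculture too, since washing doesn't induce glucose-grown cells. If that restores growth, confirm with the other strains and switch media. Otherwise, try two passages on the oligosaccharide.

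Measure final pH and residual substrate by HPLC or TLC as well. Depletion with extra acid means density is hiding real use, while untouched substrate points to expression or uptake in that medium. Until then, report the negatives as "undetermined" and name the broth.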